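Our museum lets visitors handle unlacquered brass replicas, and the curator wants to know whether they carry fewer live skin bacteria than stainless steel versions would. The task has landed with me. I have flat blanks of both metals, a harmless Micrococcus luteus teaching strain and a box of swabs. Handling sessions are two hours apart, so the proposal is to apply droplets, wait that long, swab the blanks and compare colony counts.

Brass is mostly copper, which makes me wary of treating swab recovery as equal on these metals. On copper, gel pressed against the surface can grow a hundred to a thousand times more colonies than a swab delivers. On steel there is little difference. Presumably the damaged cells can repair themselves on gel but cannot withstand being scrubbed off and shaken into liquid. I could end up crediting the brass with deaths that my sampling helped cause.

I cannot assume the same factor for this alloy and organism, since the evidence is narrow. I will measure it.

First, I need four replicated groups: brass with swabs, brass with contact plates, steel with swabs and steel with contact plates. Each blank gets sampled once. Area, inoculum, waiting time, medium and incubation must match, with a load light enough to count by contact.

Next, I will plate each swab's entire eluate. An empty plate means below detection, and any gap calculated from that limit is only a minimum. If empty plates dominate, I will sample larger areas.

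Then I will subtract the mean log10 swab count from the mean log10 contact count for each metal. The brass gap minus the steel gap estimates the alloy's own contribution. A value of 2 would mean a hundredfold discrepancy beyond ordinary collection losses.

For checks, a wide steel gap would send me back to my swabbing technique. Dividing a spare eluate between Petrifilm and agar will show whether the medium matters.

Last, I will compute mean log10(steel) − mean log10(brass) once for swabs and once for contact plates, without averaging them. The contact result best answers the curator's question about what remains recoverable, while the swab result is more comparable with standard efficacy tests. I will add that bacteria freshly left by visitors may show a smaller gap, and that transfer to fingers remains untested.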